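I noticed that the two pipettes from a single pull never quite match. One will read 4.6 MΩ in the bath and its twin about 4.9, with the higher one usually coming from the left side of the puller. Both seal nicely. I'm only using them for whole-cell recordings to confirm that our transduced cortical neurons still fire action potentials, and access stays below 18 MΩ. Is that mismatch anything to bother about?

No, that mismatch is normal, and you can use both pipettes. A difference of 0.3 MΩ is only about 6%, and a consistent bias to one side usually reflects a slight asymmetry in how the glass is heated or pulled. It doesn't call for adjusting the puller.

Both resistances suit cortical neurons, and access below 18 MΩ is fine for confirming firing in current clamp. Just balance the bridge and set capacitance neutralization for each cell as usual, and carry on with the program you have.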